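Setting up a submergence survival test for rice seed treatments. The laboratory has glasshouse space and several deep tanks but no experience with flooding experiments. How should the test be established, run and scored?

I would submerge 14-day-old seedlings completely and score survival after 14 days of recovery. First run a pilot with untreated seed, since a duration that is lethal elsewhere may leave many plants alive in your tanks. Remove pots after 5, 7, 10 and 14 days, and choose the duration giving about 30 to 50% survival. Include tolerant and susceptible checks, such as Swarna-Sub1 and Swarna.

Sow in weighted pots of clay loam, since potting compost floats, and thin to ten seedlings. Include untreated and water-soaked or carrier-only controls. Use at least four pots per treatment and per control in each tank, randomised, with tanks as blocks and a matching unflooded set.

Fill to about 1 m, keeping leaf tips well underwater as they elongate. Aim for 27 to 30 °C, log temperature, and keep lighting and water clarity similar, because warm, murky water kills faster. Extra control pots, lifted periodically and checked for soft shoot bases, help confirm when to drain.

Record plant number and height before flooding and at drainage. Count survivors as those producing new leaves during recovery, since green plants can still die. Analyse survival with pots as the replicates, and repeat the trial.

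If the treatments target flooding during germination, instead sow 1 cm deep, flood immediately to 10 cm, and count emergence above the water at 21 days, with Khao Hlan On as the tolerant check.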